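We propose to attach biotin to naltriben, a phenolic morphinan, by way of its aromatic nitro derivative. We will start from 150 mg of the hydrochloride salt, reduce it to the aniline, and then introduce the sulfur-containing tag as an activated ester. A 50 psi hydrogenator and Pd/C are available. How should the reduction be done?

Reviewer's comment: Catalyst poisoning by sulfur is no concern, since biotin arrives afterwards. I would look instead at an electron-rich ring meeting an active catalyst alongside a supposed spectator. Such mixtures can alter more than the intended group. Enzymes used to cut up transfer RNA, for example, release certain modified units partly in a heavier form, probably made during cleavage.

Your spectator is chloride. The close relative 7′-nitronaltrindole can give a monochlorinated amine over Pd/C in HCl buffer, probably substituted on the phenol ring, by an unknown mechanism. For your salt this is only a suspicion, but such an amine would cost yield and also accept biotin.

Liberate the free base and hydrogenate with acetic acid, avoiding HCl. Before calling any byproduct over-reduced (+2 Da), search the crude by positive-ion LC-MS at 33.96 above the target, looking for a coeluting partner two units higher and one-third as intense. Remove any such material before coupling.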